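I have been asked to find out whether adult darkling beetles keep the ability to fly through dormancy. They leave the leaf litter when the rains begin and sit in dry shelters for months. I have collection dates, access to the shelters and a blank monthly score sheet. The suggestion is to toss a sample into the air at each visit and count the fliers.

What would a zero on that sheet mean? A dormant beetle can ignore a toss even though it can fly, so I could end up calling a whole population flightless by mistake. Light and food may not interest it either. These animals do avoid wetness, so I should give them a wet place that they cannot walk away from.

I will stand an earthen tile in a plastic tray, clear of the walls, and add water until it is half covered, leaving the exposed surface wet. About 20 randomly collected beetles go on top. I will report takeoffs out of the number tested, list water entries separately, and score those that stay as showing no flight. I will repeat this monthly until after arousal.

The evidence is qualitative and comes from one species, so I will pilot on dormant adults and fix a cutoff well beyond their slowest takeoff. If none fly, I will check the setup with active beetles and try another escape stimulus. Any claim of muscle loss must wait for dissection.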